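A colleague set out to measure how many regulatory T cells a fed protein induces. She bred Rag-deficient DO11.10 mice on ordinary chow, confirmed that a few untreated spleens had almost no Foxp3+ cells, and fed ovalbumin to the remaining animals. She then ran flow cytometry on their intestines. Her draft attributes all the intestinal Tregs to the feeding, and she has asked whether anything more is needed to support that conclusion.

Most people would first add Helios and Neuropilin-1 to separate newly induced cells from older ones. That would leave the main gap open, because she has never examined an untreated intestine.

Even without ovalbumin, this strain can have a higher Foxp3+ percentage among gut CD4+ cells than wild type, whose lamina propria typically holds roughly 10–30%. Meanwhile the thymus has essentially none, and the spleen and mesenteric nodes have very few. The receptor probably cross-reacts with food or microbial antigens where TGF-β and retinoic acid favor conversion. Assuming a gut baseline below 1% could therefore be wrong by more than tenfold.

I would revise the work in this order.

1. Above all, measure untreated mice in each tissue she reports, keeping epithelium and lamina propria separate.
2. Raise groups on chow and on purified casein diet, preferably from before weaning. Give each fed group a control on the same base diet. Purified diet lowers the background but leaves some.
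3. Give cell counts beside percentages, since a large share of a sparse population may be few cells.
4. Examine the thymus and confirm the transgenic receptor on the gut cells. Background Tregs can resemble thymic ones by Helios, Neuropilin-1 and Treg-specific demethylation. Frequent CD101 expression is only supporting evidence.
5. Separate conversion from expansion by depleting existing Tregs through a Foxp3-driven diphtheria toxin receptor, verifying depletion before feeding. Transferring sorted naive Foxp3-negative cells into congenically marked hosts also works.
6. Challenge with ovalbumin before claiming tolerance. Background Tregs can fail to prevent skin inflammation that antigen feeding protects against.

The evidence for this background is narrow, its antigen is unidentified, and other laboratories' results are mixed. Her own untreated animals will show whether it occurs with her chow and microbiota.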